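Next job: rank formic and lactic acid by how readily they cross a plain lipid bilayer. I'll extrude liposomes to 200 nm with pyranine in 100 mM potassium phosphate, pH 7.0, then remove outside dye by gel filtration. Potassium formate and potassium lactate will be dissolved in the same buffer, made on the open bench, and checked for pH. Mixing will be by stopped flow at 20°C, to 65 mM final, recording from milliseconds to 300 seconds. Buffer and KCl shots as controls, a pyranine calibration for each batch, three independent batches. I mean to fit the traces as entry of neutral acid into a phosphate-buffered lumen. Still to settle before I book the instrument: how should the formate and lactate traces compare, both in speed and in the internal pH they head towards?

The two acids start with similar driving forces. With pKa values near 3.75 and 3.86, 65 mM salt at pH 7.0 supplies roughly 35 µM neutral formic acid and 45 µM neutral lactic acid, continually replenished outside. Entry stops when the neutral concentrations match, at which point the internal anion concentration is 65 mM multiplied by ten to the power of the internal pH minus 7. The acid's pKa drops out. Balancing that against 100 mM phosphate gives roughly 25 to 30 mM acid taken up and a pH near 6.6 to 6.7, so the buffer is not exhausted.

Carbon dioxide from the open bench crosses quickly and could act as an extra buffer. However, air-equilibrated solution at pH 7 holds only around 0.1 mM bicarbonate, and it would take several millimolar to compete with this acid load. Even a tenfold excess would barely register.

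Osmotic shrinkage is larger. Adding about 130 mOsm to a buffer of roughly 230 to 260 mOsm removes around a third of the vesicle volume, typically within a fraction of a second. This concentrates the phosphate and shifts the pyranine response somewhat, but it does so alike for both salts. Your KCl shots will show it, and including the volume change in the fit will improve the absolute permeabilities.

Expect both traces to acidify towards about the same internal pH, roughly 6.6 to 6.7, with formate much faster. Taking rough permeabilities of a few times 0.001 cm/s for formic acid and around a hundredfold less for the larger, hydroxylated lactic acid, formate should settle within a second or a few, and lactate over tens of seconds to minutes. If lactate is still falling at 300 seconds, extend the recording before reading that as a different endpoint. Your model is appropriate and should rank formic acid clearly above lactic.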